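A plant pathologist might assume that a useful resistance gene must lower the overall disease score substantially. Yet a gene can cut viral load and yellowing while leaving leaf curl almost intact. The curl keeps the score high, and the protection emerges only when symptoms are recorded separately.

A related trap awaits those recording neurons during rhythmic electrical stimulation. A cell may fire faithfully at two opposite phases of the cycle, which cancel in the standard measure of timing. In each field, one number is being asked to describe parts that disagree.

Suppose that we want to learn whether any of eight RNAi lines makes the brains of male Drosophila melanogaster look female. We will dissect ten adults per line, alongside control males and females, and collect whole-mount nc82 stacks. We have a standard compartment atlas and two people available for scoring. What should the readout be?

The atlas invites one number per compartment, with the same risk of blending responsive and unresponsive parts. The strongest sex differences occupy only portions of compartments. They resemble the yellowing, while the tissue around them resembles the persistent curl. Thus even a fully feminised brain could give nearly normal volumes, and an effective line could be discarded. Unlike the opposed spikes, these regions need no mathematical rescue, since they are mostly being outweighed.

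Where to look is a matter of established anatomy. The arch above the central complex, the ring around the mushroom body peduncle and their lateral junction are larger in males and more informative than the glomeruli. With the pars intercerebralis, they let informed observers sex normal brains from raw stacks with virtually no errors. Train both scorers on spare controls at matching depths. Have them score coded brains feature by feature, beginning with arch, ring and junction, and confirm that they classify the controls correctly. Partly enlarged regions can still look male, so report a male call as no visible feminisation.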